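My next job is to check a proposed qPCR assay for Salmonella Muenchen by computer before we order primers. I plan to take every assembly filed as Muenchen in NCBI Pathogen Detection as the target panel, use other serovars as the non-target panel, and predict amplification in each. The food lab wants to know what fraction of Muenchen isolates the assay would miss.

A miss only counts if the genome really is Muenchen, so the panel needs checking before the primers do. NCBI's names come from SeqSero2, yet running SeqSero2 on those assemblies myself will rename something like one in twenty, mainly to Valdosta. If the assay rightly ignored such genomes, I would record false negatives. If it amplified them, I might overlook a cross-reaction.

First, I'll run SeqSero2 on the reads and the assembly of every panel member, noting the version and mode. I can't assume that other serovars share the problem, but including the non-targets will show me. A genome stays put when both runs match its stored name.

Second, I'll remove likely mixtures, which show up as multiple bettercallsal calls with SISTR quality warnings. SeqSero2 can take antigens from two serovars and announce a third.

Third, if reads and assembly disagree, the answer depends on input or mode, and I'll look at the antigen genes before touching the label.

Fourth, for clean samples with the same new name twice, I'll build a tree for the antigen in question. For Muenchen against Valdosta, that means the flagellin gene fliC. I'll also cluster core genome MLST (cgMLST) allele profiles and the pangenome, with references for both serovars. I want to see the disputed genomes join the same candidate throughout. SISTR's cgMLST serovar label is no shortcut, because it says Muenchen for genomes that SISTR's own overall call supports as Valdosta.

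Finally, I'll move a group to the non-target panel when local calls, the antigen tree and the clustering all agree. How dependable that rule is remains open, so I'll log each move. A group renamed by genome similarity alone will be listed as unresolved.

I'll calculate the miss rate on the checked Muenchen panel and report unresolved genomes separately.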